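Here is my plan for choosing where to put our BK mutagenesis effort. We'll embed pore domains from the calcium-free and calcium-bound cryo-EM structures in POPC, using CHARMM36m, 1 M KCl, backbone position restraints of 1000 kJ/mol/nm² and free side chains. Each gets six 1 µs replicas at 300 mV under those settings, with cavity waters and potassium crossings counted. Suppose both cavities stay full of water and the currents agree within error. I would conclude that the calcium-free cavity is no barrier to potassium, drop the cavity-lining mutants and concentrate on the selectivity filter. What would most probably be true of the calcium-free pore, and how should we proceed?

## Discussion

Counting statistics look adequate. A 250 pS channel at 300 mV passes nearly 500 ions per microsecond, so even if the force field underestimates conductance tenfold or more, six replicas should give a useful count. But an artificially slow filter could hide differences in cavity resistance. And calcium-free BK is almost always shut near resting voltage, so equal currents would suggest you had never simulated the closed state. After all, your calcium-free filter would be conducting too, which gives no positive reason to put the gate there.

What could prevent closure? High voltage and 1 M salt favor ion entry, and strong fields can promote wetting, so they may contribute. The restraints concern me more. With thermal energy near 2.5 kJ/mol, a force constant of 1000 allows each backbone atom only about half an angstrom of motion per axis. Moving two angstroms costs 20 kJ/mol per atom, which is prohibitive for a helix. More replicas would simply resample the deposited geometry.

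That matters because the calcium-free cavity is roughly a nanometer wide and fairly hydrophobic, near the size where an angstrom or two of helix movement can tip it from wet to dry. It also has lateral openings toward the membrane, through which lipid tails could enter and displace water. Free side chains cannot substitute for backbone relaxation in either process, and lipid entry may be slow on your timescale.

My expectation is that the relaxed calcium-free pore does present a cavity barrier, through dehydration, lipid entry or both, and that your settings would have held it conductive. I am moderately sure of that mechanism, and much surer that the proposed result could not exclude it. Keep the cavity-lining mutants. Before reallocating effort, rerun both structures with the pore helices released, anchoring only the truncated ends and equilibrating at zero voltage, and track cavity lipids alongside water and potassium.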